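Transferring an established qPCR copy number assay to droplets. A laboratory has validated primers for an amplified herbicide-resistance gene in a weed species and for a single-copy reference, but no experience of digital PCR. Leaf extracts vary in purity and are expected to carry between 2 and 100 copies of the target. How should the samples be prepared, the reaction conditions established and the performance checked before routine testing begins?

Keep the existing primers and concentrate on digestion and DNA input. Amplified copies often lie in tandem and are undercounted unless separated, while a high-copy target can saturate the droplets before the reference is well measured.

Extract young leaves with a plant column kit, or CTAB with PVP for phenolic-rich tissue, and quantify by fluorometry. Choose a methylation-insensitive restriction enzyme that cuts between copies but outside both amplicons. Digest about 200 ng with 10 units for an hour in the enzyme's own buffer at its recommended temperature, then dilute in low-EDTA TE, which also dilutes inhibitors. If you later digest directly in the ddPCR mix, first check that exact enzyme, mix and temperature on a gel beside uncut and separately digested DNA. Even recommended enzymes may barely cut at room temperature, and HindIII-HF or BamHI-HF in QX200 EvaGreen Supermix can need 15 minutes at 37°C before droplet generation.

A FAM/HEX probe duplex is best because pipetting error cancels in the ratio. Start with 900 nM primers and 250 nM probes. EvaGreen with 100 nM primers in separate wells is cheaper for small studies. For Bio-Rad probe mix, use 95°C for 10 minutes, 40 cycles of 94°C for 30 seconds and annealing for 60 seconds, then 98°C for 10 minutes, ramping at 2°C per second. Run a 55 to 65°C gradient and choose the best separation in both channels.

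Aim for about 40 reference copies/µL of reaction, equivalent to 0.4 ng per 20 µL for a 500 Mb haploid genome. A diploid with 100 target copies then reads about 2,000 copies/µL. Merge two or three wells, since reference counts limit precision. Calculate copy number as the target-to-reference ratio times two for a diploid, and check whether the qPCR results were expressed per haploid genome.

Validate with susceptible, intermediate and high-copy plants. Compare digestion times to confirm a plateau, and check that duplex and singleplex results agree. Test the dirtiest extracts across a fourfold dilution, repurifying if the ratio shifts. Repeat independent extractions on three days, aiming for a CV of about 10% or better, and compare around 20 samples with qPCR, expecting more disagreement at high copy numbers.

For routine plates, include susceptible, high-copy and no-template controls, require 10,000 droplets per well, and dilute and repeat samples above about 5,000 copies/µL.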